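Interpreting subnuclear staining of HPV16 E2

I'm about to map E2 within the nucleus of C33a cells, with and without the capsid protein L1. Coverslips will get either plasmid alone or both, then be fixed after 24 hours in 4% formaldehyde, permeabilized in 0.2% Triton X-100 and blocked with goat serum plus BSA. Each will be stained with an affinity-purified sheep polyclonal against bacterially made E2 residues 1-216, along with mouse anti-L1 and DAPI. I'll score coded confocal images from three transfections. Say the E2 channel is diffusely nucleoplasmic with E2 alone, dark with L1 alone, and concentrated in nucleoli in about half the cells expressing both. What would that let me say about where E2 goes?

My first question is whether the polyclonal could be recognising something else in nucleoli. The same antibody goes on every coverslip, so a normal nucleolar antigen should light up in all three conditions. If L1 induced that antigen, cross-reacted itself or bled into the E2 channel, I would see signal with L1 alone, yet that channel is dark. The dark control also excludes appreciable background from an anti-sheep secondary binding the goat serum. To mislead me, an off-target antigen would have to appear strongly only when both proteins are present, which is far less likely than E2 moving.

What else differs with co-transfection? E2 abundance might change, and heavily overexpressed proteins can collect in nucleoli. That would have to be a large shift to produce a new pattern in half the cells, and I can check it in the same images by comparing cells with similar total nuclear E2 signal.

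I would conclude that E2 is diffusely nucleoplasmic on its own and that co-expressing L1 redistributes it to nucleoli in about half of the doubly expressing C33a cells at 24 hours. That is L1-dependent relocalisation under transient expression, although it does not establish direct binding or the same behaviour during infection.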